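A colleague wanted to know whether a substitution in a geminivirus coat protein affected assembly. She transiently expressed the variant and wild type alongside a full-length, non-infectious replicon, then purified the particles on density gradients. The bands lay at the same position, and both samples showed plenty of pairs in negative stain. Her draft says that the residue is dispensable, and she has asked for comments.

The claim is premature. Given full-length DNA, a protein with a broken geminate interface can still produce many doubles, which are adjacent isometric shells that band like wild type. She should rescore both samples blind, accepting a pair as geminate only when a straight line divides it across its whole width. Pairs with two rounded outlines and no such line are doubles, and uncertain ones are listed separately. She can then compare geminates/(geminates + doubles + singles) between samples. Until then, her draft can claim only "paired particles".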